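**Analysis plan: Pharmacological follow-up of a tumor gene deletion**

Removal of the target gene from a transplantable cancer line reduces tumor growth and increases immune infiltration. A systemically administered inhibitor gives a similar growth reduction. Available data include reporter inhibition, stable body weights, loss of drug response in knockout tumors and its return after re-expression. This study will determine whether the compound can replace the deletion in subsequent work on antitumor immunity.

**Rationale.** The existing controls support pathway activity and target dependence, but leave the immune mechanism untested. Because the compound also reaches leukocytes and their precursors, equal tumor sizes can conceal opposite immune effects. Ago2 deletion can triple infiltration and require adaptive immunity, while acriflavine can halve infiltration and work without it.

**1. Prediction.** We will list the compound's other activities. Any that harm dividing cells, such as topoisomerase inhibition, will make leukocyte loss an anticipated outcome.

**2. Design.** Drug versus vehicle, and knockout versus wild type, will each be compared in immunocompetent and Rag2-deficient hosts, giving eight groups.

**3. Primary analysis.** For each intervention and host, we will calculate R = mean tumor volume with intervention / mean control volume. We will test the intervention-by-host interaction on log volumes. An R that approaches 1 in deficient hosts indicates a requirement for adaptive immunity. A similarly low R in both hosts indicates no such requirement, although innate cells could contribute.

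**4. Infiltration.** CD45+ cells and their subsets will be counted per milligram around treatment day five, when tumor size is less of a confounder, and again later.

**5. Follow-up.** If counts decline, we will examine blood, spleen and treated knockout tumors. Losses there would implicate effects beyond the target in cancer cells, without distinguishing off-target toxicity from inhibition of the host's own protein.

**6. Decision.** Substitution requires agreement with the knockout on both immune dependence and direction of infiltration. If either differs, mechanistic conclusions will rest on the deletion, and another compound will be assessed before any checkpoint blockade combination.

**Limitations.** Support for a reversal comes from one model at one dose, and findings vary among laboratories. We will therefore use two-sided tests and establish the direction in our own system.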